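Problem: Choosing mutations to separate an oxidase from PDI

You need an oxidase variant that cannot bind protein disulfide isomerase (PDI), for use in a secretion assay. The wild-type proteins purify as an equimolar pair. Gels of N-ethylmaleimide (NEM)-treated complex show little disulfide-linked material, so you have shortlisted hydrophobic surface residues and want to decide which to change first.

Action: Recheck linkage before choosing targets. Your gel gives a lower limit, possibly severalfold low, because PDI's apparently buried resolving cysteine can survive even prolonged NEM treatment and sever the bond during denaturation. Substitute alanine for each site's resolving cysteine in turn, repurify, and compare with wild type using 1 − (nonreduced monomer ÷ reduced monomer) at matched loads. If a normally migrating adduct approaches the level expected from equimolar binding, target the oxidase's suspected linking cysteine first. Confirm that this variant remains stable and stops co-purifying with PDI.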